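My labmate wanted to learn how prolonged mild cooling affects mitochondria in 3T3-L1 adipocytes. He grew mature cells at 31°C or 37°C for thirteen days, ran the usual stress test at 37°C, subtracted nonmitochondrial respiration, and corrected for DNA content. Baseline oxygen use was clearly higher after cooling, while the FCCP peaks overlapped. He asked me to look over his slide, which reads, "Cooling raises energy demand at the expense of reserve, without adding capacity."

Only the claim about demand is supported. Cool-adapted adipocytes keep their elevated baseline at either measurement temperature, whereas their advantage in maximal respiration can disappear at 37°C. His overlapping peaks therefore establish neither unchanged capacity nor an adaptive loss of reserve.

He should repeat the test with both groups at 31°C and both at 37°C, comparing maxima within each run and testing whether the gap depends on assay temperature. Until then, the slide should read, "Basal respiration rose. Maxima were similar at 37°C, which can hide an increase."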